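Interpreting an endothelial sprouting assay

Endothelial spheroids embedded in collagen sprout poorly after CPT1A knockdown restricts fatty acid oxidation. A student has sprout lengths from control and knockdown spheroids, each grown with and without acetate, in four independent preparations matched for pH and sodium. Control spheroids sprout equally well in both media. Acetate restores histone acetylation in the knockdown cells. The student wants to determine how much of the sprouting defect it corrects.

Calculate the ordinary rescue fraction and interpret it directly. With mean log sprout length V for control, I for knockdown, and B for knockdown plus acetate, the fraction is (B − I)/(V − I). Report its uncertainty across preparations. Substantial recovery supports an acetyl-CoA shortage, while a precise estimate near zero argues against a cytosolic shortage as the sole cause.

This calculation misleads when the supplement itself causes the defect. In airway epithelium, 5 mM acetate or citrate can block differentiation despite pH adjustment, possibly through feedback on fatty acid oxidation. That situation calls for titration before metabolite assays and a separate blockade of cytosolic acetyl-CoA production, with confirmed depletion and knockdown or BMS-303141 before any null is accepted.

Here, acetate leaves control sprouting unchanged. Its value alone, S, equals V, so the attainable rescue, (S − I)/(V − I), is about one. Histone acetylation also indicates delivery, and no redesign is needed. Since results are mixed across laboratories, check the acetate-treated controls again whenever the cells or dose change.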